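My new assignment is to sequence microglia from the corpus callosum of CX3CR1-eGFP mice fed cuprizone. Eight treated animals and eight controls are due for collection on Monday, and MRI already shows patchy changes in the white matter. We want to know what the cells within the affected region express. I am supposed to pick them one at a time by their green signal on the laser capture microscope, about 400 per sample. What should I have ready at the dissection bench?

Above all, I need sucrose, because it must go in before freezing. Freezing directly would probably leave the eGFP faint, while paraformaldehyde would sacrifice RNA. I will perfuse 20 ml of PBS followed by 20 ml of 20% sucrose in PBS, soak the unfixed brains overnight in cold 30% sucrose in PBS, and freeze them in −40 °C isopentane. Cells should then remain recognizable after ethanol and xylene, with RNA integrity above 8. Since this rests on one laboratory's experience, I will first check both on dried sections from a spare mouse.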